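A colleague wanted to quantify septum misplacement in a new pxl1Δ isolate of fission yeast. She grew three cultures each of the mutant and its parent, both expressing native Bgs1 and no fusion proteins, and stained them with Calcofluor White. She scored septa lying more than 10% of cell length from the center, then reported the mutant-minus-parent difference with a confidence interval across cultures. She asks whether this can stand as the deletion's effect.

Septum measurements can understate Pxl1's contribution when cells carry GFP-Bgs1, because that fusion partly rescues the mutant while the control stays centered. Her strains have native Bgs1 and were scored with a dye, so no tag is present to narrow the difference. The ordinary two-strain comparison is right, and she needs no additional strains or correction. Expressing displacement relative to length allows for differences in cell size, and independent cultures are the appropriate replicates. She should report the difference and its interval as planned.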